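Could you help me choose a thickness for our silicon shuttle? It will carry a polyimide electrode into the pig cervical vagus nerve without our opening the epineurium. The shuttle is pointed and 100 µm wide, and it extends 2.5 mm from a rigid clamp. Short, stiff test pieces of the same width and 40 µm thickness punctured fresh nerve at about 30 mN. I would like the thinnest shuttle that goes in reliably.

Plan on about 38 µm before any safety margin.

First, model the shuttle as fixed-free, with effective length factor K = 2. The customary K = 0.7 assumes that the nerve holds the point still. Your point can slide along the rounded sheath, and the nerve can roll even after it catches. Assuming pinning can overstate the buckling load eightfold, enough to swallow a severalfold margin.

Next, calculate t = [12F(KL)²/(π²Ew)]^(1/3). With F = 0.030 N, L = 2.5 mm, E = 169 GPa and w = 100 µm, you get 38 µm, whereas pinning would suggest 19 µm.

Then allow separately for force scatter and fabrication tolerance. Doubling the load capacity takes about 48 µm. Thicker shuttles need more force, so remeasure and recalculate. If the section is too damaging, shorten the overhang or add a rib, keeping K = 2.

Finally, record force and video during repeated insertions into fresh nerve at surgical angles. The supporting evidence is limited and comes from excised ganglia, so check for bowing without the abrupt force drop of puncture.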